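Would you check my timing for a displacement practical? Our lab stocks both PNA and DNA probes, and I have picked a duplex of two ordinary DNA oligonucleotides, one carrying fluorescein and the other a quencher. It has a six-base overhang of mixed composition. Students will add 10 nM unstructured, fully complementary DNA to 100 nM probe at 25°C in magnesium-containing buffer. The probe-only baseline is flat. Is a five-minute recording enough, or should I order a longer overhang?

Keep the design and the five-minute recording. Longer toeholds and waits become necessary when DNA must displace DNA from a PNA strand, where even ten bases only approach 10⁵ M⁻¹s⁻¹ at 37°C. Both strands of your probe are DNA, so the usual rule applies: about six bases typically give around 10⁶ M⁻¹s⁻¹. With R = 100 nM, t90 ≈ 2.3/(kR) predicts 90% signal in roughly 23 seconds, leaving room for a severalfold slower sequence. Have students mix quickly, read every second or two, and fit a single exponential.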